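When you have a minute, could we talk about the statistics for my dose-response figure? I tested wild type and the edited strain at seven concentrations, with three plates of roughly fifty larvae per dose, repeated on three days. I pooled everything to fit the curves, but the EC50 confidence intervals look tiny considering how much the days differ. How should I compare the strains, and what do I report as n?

Fit a curve for each strain on each day, compare the log EC50s paired by day, and report n = 3 independent experiments. Your intervals are tiny because pooling treats worms that share a plate and a day as independent.

Use a log-logistic model, for example in R's drc package, with binomial counts if the outcome is yes or no. Subtract the wild-type log EC50 from the edited strain's for each day, then back-transform the mean difference and its 95% interval (4.30 standard errors either side) to get an EC50 ratio. A paired t test gives the matching p value. If both strains shift together between days, the ratio may still be quite precise.

A binomial mixed model is useful if some daily curves fit poorly or you want to compare slopes. Include strain, log dose and their interaction, with random effects for day, strain within day, and plate, although three days estimate those variances poorly. For a tighter answer, plan two or three more days rather than more plates.

In the figure, show each day's means with its own symbol, plus a small panel of paired EC50s. The legend could read, "n = 3 independent experiments, each with three plates of approximately 50 larvae per strain and concentration."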